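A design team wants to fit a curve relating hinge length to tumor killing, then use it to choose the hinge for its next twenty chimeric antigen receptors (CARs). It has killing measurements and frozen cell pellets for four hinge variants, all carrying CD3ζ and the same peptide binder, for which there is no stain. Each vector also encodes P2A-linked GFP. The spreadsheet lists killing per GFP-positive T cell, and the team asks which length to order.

GFP and CAR come from one transcript but accumulate as separate proteins. Total CAR therefore equals cell number × GFP-positive fraction × CAR per transduced cell. Normalizing on GFP removes the first two factors. The third can approach zero in just one variant, creating a false dip in the length curve.

To estimate it, blot the pellets for cytoplasmic CD3ζ and identify the heavier band absent from untransduced cells. Rearranging gives relative CAR per transduced cell ≈ CAR band ÷ loading control ÷ GFP-positive fraction. Fit the curve only once these values are comparable, first sequencing any deficient variant and retesting it without GFP.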